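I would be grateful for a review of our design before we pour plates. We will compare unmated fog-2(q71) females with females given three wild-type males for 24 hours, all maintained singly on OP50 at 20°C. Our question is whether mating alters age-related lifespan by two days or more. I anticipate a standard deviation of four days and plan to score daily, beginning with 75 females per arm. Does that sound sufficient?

You will probably need more than twice that many. Expect over half of the unmated arm to die of vulval rupture and about half of the mated arm to die of internal hatching. With only 40–45% dying of old age, 75 females would supply just over 30 usable deaths.

1. Set the target. For 80% power at two-sided 5% significance, you need about 16 × (standard deviation / difference)² deaths. Here that is 16 × (4 / 2)², or 64 per arm.
2. Divide by the fraction you expect to retain. Using 0.40 gives 160 females per arm, and a cautious 0.33 gives about 195.
3. Check that fraction locally, because results are not the same in every lab. Run about 30 unmated and 30 briefly mated females in parallel until the last one dies. Revise each arm separately, and leave a safety margin, since a pilot this small gives only approximate rates.
4. Cover failed matings on top of this. About 30% fail with wild-type hermaphrodites, but use the pilot to see what share of your females produce offspring, and divide the mated arm's number by that share.
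5. Write down the exclusions before starting. Define rupture as intestine extruding through the vulva, and internal hatching as larvae hatched within the mother. Note the day and cause of every loss and tabulate them by arm, since matching totals can conceal quite different causes.
6. State that your lifespan estimates apply only to females that escape rupture and internal hatching. The two arms are filtered in different ways, and a bigger cohort does not correct that bias. Run the comparison a second time with both events scored as deaths.

Plan provisionally for 160 unmated and 160 successfully mated females, and pour only the pilot's plates for now.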